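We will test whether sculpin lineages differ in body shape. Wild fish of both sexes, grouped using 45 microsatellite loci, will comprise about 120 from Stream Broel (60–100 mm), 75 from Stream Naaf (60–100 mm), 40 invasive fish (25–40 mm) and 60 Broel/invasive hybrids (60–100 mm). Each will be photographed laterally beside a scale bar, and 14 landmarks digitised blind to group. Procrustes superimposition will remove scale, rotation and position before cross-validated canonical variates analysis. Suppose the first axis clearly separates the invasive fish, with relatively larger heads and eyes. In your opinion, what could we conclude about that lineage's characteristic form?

The invasive fish are 25–40 mm long, while every other group is 60–100 mm, so lineage and body size are completely confounded. Procrustes superimposition removes scale, but it leaves the changes in proportion that accompany growth. Small, young fish typically have relatively larger heads and eyes, which is exactly the difference on the first axis. With a gap of roughly two- to threefold in length, growth alone could plausibly produce clear separation.

Blind digitising and microsatellite grouping make the measurements and labels trustworthy, and cross-validation shows that the separation is repeatable. None of these identifies its cause, since juveniles and adults of a single lineage could also classify very well. Regressing shape on centroid size would not settle the matter either. A pooled regression could remove real lineage differences, while within-group slopes would have to be extrapolated across sizes at which the groups never overlap.

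The remedy is to collect invasive fish of 60–100 mm, or 25–40 mm fish from the other groups, and compare shape at common sizes, allowing for sex and differing growth trajectories. Comparisons among Broel, Naaf and the hybrids remain useful because their size ranges match.

As designed, the study would show only that these small invasive fish differ in shape from the larger fish sampled. We could not conclude that large heads and eyes are characteristic of the invasive lineage.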